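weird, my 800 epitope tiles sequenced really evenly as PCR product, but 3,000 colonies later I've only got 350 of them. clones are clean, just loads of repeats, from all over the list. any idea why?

Most likely the pool became skewed during cloning. Ligation, transformation and plating can leave some tiles common and others very rare, even when the PCR product is even and the inserts share their length and ends. Sampling 3,000 independent clones from an even pool of 800 should give about 780 tiles, but that's a best case. Getting 350 is what you'd expect from only about 460 independent clones, or from strong bias. Which step is responsible is less certain.

- A few hundred transformants may have multiplied before plating, making many colonies siblings. About three doublings would do it, so suspect this if recovery ran well beyond an hour, you grew them in liquid first, or you retransformed a plasmid pool. Go back to the assembly, clean it up, electroporate into high-efficiency cells and plate after 45 to 60 minutes.
- Some tiles may clone poorly. If you used restriction digestion or Golden Gate, search for internal sites and check whether the overhangs or lengths vary between tiles. Recode the affected ones or switch to Gibson assembly.
- Leaky expression may be selecting against some peptides, though losing over half that way is less likely. Use tighter repression (glucose for lac or arabinose promoters), grow at 30 °C and pick small colonies too.

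The quickest check is to compare the missing and recovered tiles for restriction sites, length, GC content and hydrophobicity. A clear difference points to bias, but finding none doesn't rule it out. Then do a fresh transformation from the original assembly and sequence about 96 colonies. If roughly half are new tiles, it was a bottleneck. If nearly all come from the same 350, the loss is systematic or happened before transformation, so check any reamplification or gel purification done after you sequenced, and remake the assembly from the verified product.

I wouldn't pick more from the current plates, since extra picks barely recover depleted tiles. For a pooled library, aim for at least 80,000 independent transformants, estimated from dilution plates after a short recovery, and scrape plates instead of growing in liquid. Either way, sequence plasmid scraped from some of the new plates to see what's really there. If you need individual clones, keep your 350, use those frequencies to decide how many to pick from the remaining plates, and order the missing tiles as a smaller pool or separately.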